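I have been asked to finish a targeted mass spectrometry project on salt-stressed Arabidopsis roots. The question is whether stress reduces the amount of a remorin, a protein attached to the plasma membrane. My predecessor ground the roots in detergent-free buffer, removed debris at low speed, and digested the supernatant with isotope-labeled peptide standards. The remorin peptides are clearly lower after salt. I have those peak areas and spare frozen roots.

Ordinarily I would divide by the labeled standards and report a fold change, but standards added after the spin cannot account for protein already thrown away. Membranes can sediment with debris even at low speed. If salt sends more remorin down with them, I could see an apparent halving with no real loss.

So I mainly need a measurement that skips clearing. I will extract whole ground roots in SDS and use a detergent-compatible digestion workflow to obtain the total.

I will also repeat the original preparation, saving input and resuspending each pellet to match its supernatant's volume. Equal volumes will go into digestion with equal amounts of standard, because equalizing protein would erase the true proportions. Pellet plus supernatant should recover the input, and pellet divided by that sum gives the pelleted share.

If independent preparations show a negligible or equal share in both conditions, the old comparison stands. If the share rises and the total does not fall, I will report redistribution and ask for imaging, since aggregates would pellet too.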